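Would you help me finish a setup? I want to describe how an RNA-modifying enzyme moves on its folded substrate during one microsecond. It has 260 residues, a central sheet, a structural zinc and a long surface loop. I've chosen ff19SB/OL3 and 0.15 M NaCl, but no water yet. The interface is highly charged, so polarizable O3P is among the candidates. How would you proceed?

Adding realism to one ingredient doesn't necessarily improve the mixture. Folding depends on small differences between large competing attractions, so shifting only those involving solvent can destabilize a sound structure.

That probably explains why O3P can disorganize proteins in ff19SB/OL3 complexes within hundreds of nanoseconds. Your loop and zinc site are vulnerable, and their breakdown could resemble a functional opening.

I'd stay with fixed-charge water and bond or restrain the zinc. Run roughly four 500 ns replicas in OPC, alongside four with ff14SB/OL3 in SPC/E. Keep measuring interface and RNA tertiary contacts as you extend, because OPC can lose either over a microsecond, even though some complexes look sound halfway. If the enzyme seems to open, check protein-only RMSD and inspect the loop for damage before calling it a newly sampled state.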